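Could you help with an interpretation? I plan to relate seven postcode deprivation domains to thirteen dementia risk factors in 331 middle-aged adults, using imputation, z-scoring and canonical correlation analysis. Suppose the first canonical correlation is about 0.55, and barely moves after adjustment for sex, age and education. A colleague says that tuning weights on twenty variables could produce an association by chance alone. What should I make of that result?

Your colleague's mechanism is real: canonical correlation analysis chooses weights to maximise the correlation, so even unrelated variables give a first value well above zero. The question is how far above. A rough guide to the upper end of the chance range is the square root of 7/331 plus the square root of 13/331, or about 0.34. Pure noise would typically give around 0.3 and rarely exceed 0.4. To reach 0.55 routinely by chance, you would need a sample only about a third the size of yours. Stability after adjustment does not itself answer the objection, since an overfitted correlation could also survive, but the size of the correlation does.

The chance level would be higher if many participants shared a deprivation area and also resembled each other for unrelated reasons, or if a few extreme individuals dominated both sets of scores. Clustering would have to remove roughly two thirds of your effective sample, which is unlikely unless recruitment was concentrated in a few neighbourhoods. A plot of the paired canonical scores would expose influential individuals.

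The weights are more fragile than the correlation. Deprivation domains tend to overlap strongly, so their weights can trade off between samples while the overall association barely changes. That limits claims about which domain matters most, and makes loadings with bootstrap intervals the better description.

I would read 0.55 as a real multivariate association between neighbourhood deprivation and dementia risk factors, which sex, age and education do not explain. It is somewhat optimistic, and my rough expectation in new participants would be 0.45 to 0.50. Report it with a permutation test that refits the analysis each time, respecting shared areas, and a cross-validated estimate. Chance fitting is very unlikely to account for it, although the association alone does not establish that deprivation causes the risk profile.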